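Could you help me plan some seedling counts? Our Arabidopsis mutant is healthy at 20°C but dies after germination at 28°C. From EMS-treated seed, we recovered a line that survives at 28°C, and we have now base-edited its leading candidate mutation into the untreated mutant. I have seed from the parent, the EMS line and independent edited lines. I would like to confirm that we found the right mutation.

First find where parental seedlings begin surviving by stepping down from 28°C in 0.5°C increments. Your EMS line may rely on extra mutations at 28°C, so the right edit could look useless there yet rescue just below it. The gap cannot be predicted, so measure it.

Next, fix a series spanning that point through 28°C and sow all lines together at each step, checking temperature at the plates. Compare survivors per germinated seed within each temperature. If edited lines outperform the parent only in the cooler chambers, the mutation suppresses partially by itself.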